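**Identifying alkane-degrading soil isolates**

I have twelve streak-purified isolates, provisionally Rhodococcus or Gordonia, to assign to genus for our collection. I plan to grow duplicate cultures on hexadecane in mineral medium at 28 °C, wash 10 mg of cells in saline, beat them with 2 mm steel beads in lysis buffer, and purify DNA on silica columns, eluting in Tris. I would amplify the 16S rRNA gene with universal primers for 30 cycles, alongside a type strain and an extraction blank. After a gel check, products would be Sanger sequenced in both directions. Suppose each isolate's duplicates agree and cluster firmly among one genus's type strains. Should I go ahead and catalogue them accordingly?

A wrong catalogue entry would require a clean, reproducible sequence that either came from another organism or could not distinguish the genera. Extraction is where we should look hardest. Rhodococcus and Gordonia have tough, mycolic acid-rich envelopes, and 2 mm steel beads break bacteria less efficiently than fine glass or zirconia beads. An easily lysed companion could therefore contribute more than its share of DNA in both duplicates, while the blank stayed clean and the type strain amplified normally.

We can test that story against the supposed result. A companion such as Pseudomonas would give mixed traces or a sequence far from either expected genus. It would not give firm placement within Rhodococcus or Gordonia. To fool us, the contaminant would need to be a similarly tough relative that persisted through streak purification and overwhelmed the intended isolate in both cultures, which is unlikely. Poor lysis alone mainly lowers yield, and 10 mg of cells should supply ample template for 30 cycles even if only a small fraction breaks.

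Residual hexadecane could survive the saline wash, but the column should remove most of it, and any inhibition would show as a weak or absent band. Growth on alkane does not alter the 16S sequence. Occasional polymerase errors are diluted in direct Sanger sequencing, and small differences between gene copies should not move an isolate across a genus boundary. Although 16S often struggles with closely related species, it separates these two genera well, and genus is all we are claiming.

With duplicates agreeing and clustering firmly among the type strains of either expected genus, the risk of misassignment looks low. I am confident that we can go ahead and catalogue the isolates at genus level as planned.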